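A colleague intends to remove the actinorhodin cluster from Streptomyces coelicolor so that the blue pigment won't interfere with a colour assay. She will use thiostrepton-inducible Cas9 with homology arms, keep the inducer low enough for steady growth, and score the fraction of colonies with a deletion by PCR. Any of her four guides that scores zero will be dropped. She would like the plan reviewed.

Before dropping a guide, compare uninduced, mildly induced and briefly pulsed portions of one preculture. Strong pulses rescue some failed guides at one Myxococcus xanthus cluster, though nobody can promise that in Streptomyces. As an untested first setting, use five times the growth-stopping dose for one generation, then plate without inducer. Count survivors, screen about 300 colonies per culture by PCR, and repeat, because a few positives can mislead. Ease the pulse if survivors are scarce. Keep the guide if pulsing raises its deletion fraction, and replace it if plentiful survivors include no deletions.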